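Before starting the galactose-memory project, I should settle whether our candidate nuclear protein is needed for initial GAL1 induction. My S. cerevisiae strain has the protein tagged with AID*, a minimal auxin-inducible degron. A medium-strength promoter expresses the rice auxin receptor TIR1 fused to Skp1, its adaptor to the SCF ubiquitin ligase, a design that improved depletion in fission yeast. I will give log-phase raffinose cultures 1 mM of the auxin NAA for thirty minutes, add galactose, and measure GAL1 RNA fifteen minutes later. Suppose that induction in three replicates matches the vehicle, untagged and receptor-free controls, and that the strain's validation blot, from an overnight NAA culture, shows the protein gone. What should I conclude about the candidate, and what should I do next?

Your result shows that GAL1 induces normally after thirty minutes of NAA. Whether it induces without the candidate depends on what was left in the nucleus when galactose arrived.

Take the cells from before treatment. The tag or auxin-independent degradation could already have impaired the protein, but induction matches the untagged and receptor-free strains, so neither is hiding a defect in your baseline. NAA could itself disturb transcription, but the vehicle comparison argues against that.

Next, NAA must enter, bind TIR1 and bring the candidate to a working SCF ligase. The overnight blot shows that this route can operate, but says little about its speed. Over many hours, even slow degradation, helped by dilution through growth, can clear a band. Your cells have only thirty to forty-five minutes, a fraction of one doubling in raffinose.

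Could the Skp1 fusion guarantee speed? Its benefit was in fission yeast, whereas rice TIR1, to my knowledge, already works well with budding yeast Skp1. The fusion might help, do nothing or assemble less productively in your cells. Receptor supply from a medium-strength promoter could also be limiting. Many AID targets do disappear within half an hour, but you cannot borrow that rate for this construct.

Galactose may therefore reach cells that still hold much of the candidate, and a modest remainder could serve a single locus. Such cells would match every control in all three replicates, just as they would if the protein were dispensable. I am confident that these data cannot distinguish the two, so the candidate's role remains open.

Repeat the experiment in log-phase raffinose, blotting the same cultures before NAA, at galactose addition and at RNA harvest, with a dilution series of untreated extract to show your detection limit. If the protein is down to a few percent by galactose addition, conclude that it is largely dispensable for initial induction. If it persists, lengthen the pretreatment or switch to unfused TIR1, and retest induction before beginning the memory work.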